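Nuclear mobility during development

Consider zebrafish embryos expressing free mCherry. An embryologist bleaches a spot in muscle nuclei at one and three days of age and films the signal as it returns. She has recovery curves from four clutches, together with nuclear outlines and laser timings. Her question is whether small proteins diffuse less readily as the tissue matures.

A single fitted coefficient can fall even when most molecules move as before, because a few percent of slow ones linger in the beam and bleach disproportionately. Reports of such a pool for free fluorescent protein conflict, so she must check her own curves. She should simulate diffusion inside each nucleus with the true bleach duration and imaging delay, first fitting one component at each age. A slow pool belongs in the model only if it removes a reproducible mismatch in the averaged residuals. She then compares the fast coefficient and slow fraction separately.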